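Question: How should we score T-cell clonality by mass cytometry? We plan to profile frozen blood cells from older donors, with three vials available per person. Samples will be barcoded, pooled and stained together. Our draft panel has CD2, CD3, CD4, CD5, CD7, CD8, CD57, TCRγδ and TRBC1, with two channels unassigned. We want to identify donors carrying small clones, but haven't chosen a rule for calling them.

Best answer: Staining differences between tubes are the usual concern, but pooling your barcoded samples takes care of those.

I would look instead at your use of one probe to distinguish two alternatives. Any such design infers the second alternative from silence, and has no sound way to classify a faint signal. Clustering software can make matters worse, because it groups cells by intensity and then shows you an impressively uniform group.

Your probe is TRBC1, and the unseen alternative is TRBC2. In fluorescence cytometry, staining TRBC1 alone often yields dim subsets that resemble clones, even in benign samples. The mechanism is unknown, so I can't say whether metal-tagged antibodies will do the same, but you can't assume that changing the label cures it. If it persists, a rule that counts every narrow TRBC1 cluster will give you too many carriers.

Don't let dimness qualify a cluster as a clone. Give a spare channel to TRBC2, remove γδ cells, and define populations with both TRBC channels left out of the clustering. For each population with at least 200 events, plot the isoforms against each other. A clone should show one, whereas a polyclonal population should divide between them. In conventional flow, a TRBC2:TRBC1 ratio below 0.18 or above 5.7 indicates restriction. Verify those limits on your instrument with known polyclonal and clonal controls. If you can't add TRBC2, record dim subsets as indeterminate, and use a spare vial for TCR gene rearrangement testing.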